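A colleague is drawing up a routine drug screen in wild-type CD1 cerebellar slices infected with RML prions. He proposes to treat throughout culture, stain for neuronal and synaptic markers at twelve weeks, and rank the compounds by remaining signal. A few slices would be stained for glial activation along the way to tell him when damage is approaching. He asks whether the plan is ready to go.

The plan ends about two months too soon. Prion load plateaus near day 77, but Rbfox3 and Syn1 drop detectably below age-matched controls only around day 140. The delay probably reflects replication at the live-mouse rate followed by a lag of weeks before degeneration. A ranking at twelve weeks would therefore say nothing useful about protection. Glia will not alert him, because Iba1 rises after the neuronal markers fall and Gfap stays unresponsive.

He needs a pilot using two preparations and his own titrated dose. It should contain untreated infected slices, slices given uninfected homogenate, and infected slices given a known anti-prion compound. On days 84, 112, 140 and 168, he should quantify Rbfox3 and Syn1 area in the granule layer.

Days 140–168 may suit the screen, with most replicates at those harvests and day 168 as the primary endpoint. He should budget for 24 weeks with backup cultures, and rank compounds only at a date where the pilot shows infection-dependent loss that the reference compound reduces.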